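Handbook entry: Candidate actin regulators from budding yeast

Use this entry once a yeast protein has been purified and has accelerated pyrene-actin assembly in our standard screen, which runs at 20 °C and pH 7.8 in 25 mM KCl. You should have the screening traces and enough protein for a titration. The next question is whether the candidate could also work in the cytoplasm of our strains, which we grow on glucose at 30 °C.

1. Move temperature, pH and salt to yeast values in a single step. Start at 30 °C and about pH 7.0, with a salt level based on cytoplasmic estimates for your growth conditions. This step matters most. Extra salt alone screens binding and can hide activity that warmth and lower pH would support by favoring assembly.
2. Titrate a MOPS buffer at 30 °C, prewarm it and measure the cuvette temperature. Tris loses about 0.03 pH units per degree of warming.
3. Try 1.5–2.5 µM actin alone, and use less if spontaneous assembly leaves no measurable lag.
4. Titrate the candidate and divide each maximum slope by the matching actin-only slope, since the baseline changes too.
5. Rerun the standard screen with the same aliquot. Failure in both conditions points to the preparation or its activation. Seeds cannot replace this control, because they test only the actin.
6. Follow positives with TIRF filament counts to confirm nucleation, and add profilin, which may suppress it.

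The evidence for recovery comes from one activated protein pair, talin and vinculin, so step 1 may still give a negative for your candidate.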